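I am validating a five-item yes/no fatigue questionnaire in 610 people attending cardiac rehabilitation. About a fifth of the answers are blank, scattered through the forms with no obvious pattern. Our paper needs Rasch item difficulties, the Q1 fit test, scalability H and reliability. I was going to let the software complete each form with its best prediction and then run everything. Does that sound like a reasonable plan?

Leave the blanks empty for your main analysis. A best prediction turns a 60% chance of yes into a certainty, making filled answers fixed functions of the others. Refitting cannot absorb this. With a fifth missing, Q1 may reject a correct model about half the time or more, even when skipping is completely random.

1. Fit every observed answer by marginal maximum likelihood, report those difficulties, and calculate H from pairwise tables. Expect lower reliability and a modest excess of Q1 rejections.
2. If you need filled forms, estimate fatigue θ and difficulty δ, then draw yes with probability 1/(1 + exp(δ − θ)). Do this only for patients who answered at least three items, retaining the others' observed answers.
3. Recheck fit on complete forms. Their parameter estimates may be biased if fatigue influences skipping, which your data cannot exclude.
4. Before dropping an item, simulate from your model, delete a fifth of the answers both randomly and according to fatigue, and compare the whole analysis with its undeleted counterpart. This matters because the evidence for these rough sizes is narrow.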